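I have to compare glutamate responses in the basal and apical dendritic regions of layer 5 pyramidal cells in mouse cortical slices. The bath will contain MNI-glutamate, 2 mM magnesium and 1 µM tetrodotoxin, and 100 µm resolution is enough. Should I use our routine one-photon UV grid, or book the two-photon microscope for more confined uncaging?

A broad flash reaches bystanders as well as my target, and bystanders that react quickly and oppose the target can shrink a signal. In synaptic input maps, parvalbumin interneurons fire early and probably keep presynaptic excitatory cells from spiking. Input is then underestimated unevenly, and silencing the interneurons with halorhodopsin uncovers some of it.

For that to happen, interneurons must fire, and my signal must depend on other cells' spikes. Tetrodotoxin rules out both. I'm measuring current through the recorded cell's own glutamate receptors, so there are no presynaptic spikes to lose.

The one-photon grid will do, and finer stimulation would add resolution that I don't need. I'll use ordinary mice, keep flash energy constant, step across both dendritic regions and compare the direct responses.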